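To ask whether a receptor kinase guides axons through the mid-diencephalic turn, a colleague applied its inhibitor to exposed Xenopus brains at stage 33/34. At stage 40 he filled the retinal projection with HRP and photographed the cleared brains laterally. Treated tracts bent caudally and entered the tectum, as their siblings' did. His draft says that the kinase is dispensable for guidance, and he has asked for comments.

That conclusion is premature. Your scores would look the same if many axons had halted at the turn while the remainder carried on correctly. Check whether the tract thins there. Blind the existing photographs, locate the turn by control landmarks, and measure straight across the tract at that point and at its broadest point farther on. Divide the second width by the first for every good fill, including those that reach the tectum. Controls should be close to 1. A clearly lower treated ratio, with downstream narrowing and endings at the turn, indicates partial stalling.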